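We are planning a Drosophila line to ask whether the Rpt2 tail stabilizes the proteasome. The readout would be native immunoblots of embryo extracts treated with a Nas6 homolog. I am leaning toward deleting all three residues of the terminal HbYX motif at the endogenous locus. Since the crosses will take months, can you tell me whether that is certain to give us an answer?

The usual first attempt removes only the last residue, which in budding yeast can hide an Rpt2 contribution that full deletion reveals. That is a risk in flies too, so your design is the better default. But no, it is not certain to work. The flies may die or retain too little 26S, and the homolog may not expose a weakened interface.

Make the full deletion, keep a milder or conditional allele in reserve, and check viability and 26S levels first. If the challenge then shows nothing, measure affinity or gating before dismissing the tail.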